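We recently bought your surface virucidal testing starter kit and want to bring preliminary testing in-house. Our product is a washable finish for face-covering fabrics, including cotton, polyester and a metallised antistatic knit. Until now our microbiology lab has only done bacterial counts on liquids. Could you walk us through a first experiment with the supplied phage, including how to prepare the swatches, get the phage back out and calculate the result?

Start with finished and unfinished cotton at one contact time, adding the other fabrics once recovery works. The main new skill is the plaque assay, in which you count clear spots in a bacterial lawn, so practise by titrating the stock first. These are typical settings based on ISO 18184; follow the kit sheet for host, medium and incubation temperature.

1. Cut 20 mm squares and stack 0.4 g per sterile tube. Prepare three finished and six unfinished tubes from the same fabric batch, plus one of each for step 2. Autoclave only if the finish tolerates it; otherwise handle cleanly and include uninoculated blanks.

2. Check neutralisation beforehand. Wash each fabric in 20 mL of neutraliser, such as SCDLP broth, add about 1,000 PFU/mL to the washings and plate after 30 minutes. Counts should be within about twofold of a buffer control. If not, increase the volume or change neutraliser, particularly with detergent-sensitive phi6.

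3. Spot 0.2 mL of phage at about 10^7 PFU/mL onto each stack, making sure it soaks in. If it beads, trap it between layers.

4. Recover three unfinished samples immediately. Cap the rest and hold for two hours at 25 °C.

5. To recover, add 20 mL of neutraliser and vortex in five bursts of five seconds.

6. Make tenfold dilutions. Mix 0.1 mL of each, including neat, with 0.1 mL of fresh host and 3 mL of soft agar at 45 °C. Pour onto duplicate plates and incubate overnight.

7. Multiply the mean plaque count by the dilution factor and 200 for PFU per sample. Subtract the finished mean log from the unfinished mean log at two hours. With no plaques, report a "greater than" reduction.

Controls should lose less than about 1 log during the hold; otherwise shorten it. The metallised knit may be antiviral itself through silver or copper, so run unfinished knit alongside plain polyester for the same time to separate the metal's effect from yours. If the knit loses much more, even a working finish may show little reduction against it. In that case, also report finished knit against plain polyester, labelled as metal and finish combined.

Then repeat after laundering, rinsing well because detergent residue can mimic activity. Product claims will need confirmation with the relevant virus.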